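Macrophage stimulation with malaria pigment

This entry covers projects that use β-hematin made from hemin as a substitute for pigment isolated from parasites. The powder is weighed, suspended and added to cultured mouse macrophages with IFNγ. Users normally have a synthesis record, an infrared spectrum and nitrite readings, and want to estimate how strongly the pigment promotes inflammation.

Most people first confirm the infrared bands and start dosing. However, aggregated nanocrystals pass that test, and can roughly triple IFNγ-induced nitric oxide where parasite-sized crystals double it. These figures rest on one mouse line.

1. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while adding propionic acid dropwise over 20 minutes to about pH 4, because abrupt acidification favors tiny crystallites.
2. Hold unstirred at 70°C for 18 hours, since hotter annealing also favors them.
3. Remove residual heme with three three-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three methanol and water cycles. Vacuum-dry over phosphorus pentoxide.
4. Accept only batches with uniform 0.8–1.0 µm crystals by scanning electron microscopy. This check matters most, because oversized crystals also give sharp diffraction peaks.
5. Report 24-hour nitrite as a multiple of the IFNγ-only value to isolate the boost.
6. Include natural pigment at equal heme doses. Sparse evidence suggests it can exceed unsized synthetic material, so the direction of bias must be measured.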